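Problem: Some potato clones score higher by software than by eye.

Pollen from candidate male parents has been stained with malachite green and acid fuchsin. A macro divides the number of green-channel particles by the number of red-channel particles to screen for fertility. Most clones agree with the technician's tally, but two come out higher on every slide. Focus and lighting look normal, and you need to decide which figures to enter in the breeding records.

Likely cause: The macro may be accepting things other than grains. Look for small magenta balloons beside the viable pollen of those two clones. Such blobs, probably escaped cytoplasm, show up in green but not red. If both channels use an area limit low enough for aborted grains, blobs can pass as viable pollen. One for every ten viable grains raises the score by a tenth of its true value, and fresh slides will repeat the error.

Remedy: Outline and measure aborted grains, viable grains and blobs from across your clones. Leave the red lower limit beneath the smallest aborted grain. Lift only the green limit, to just beneath the smallest real viable grain in the collection. Lifting red too would remove aborted grains from the total. Reprocess all clones and report 100 × green / red.

Confirmation: This remedy comes from grapevine and needs validating in potato. The objects that vanish should be blobs, and each clone should now agree with its own manual tally. An overall correlation can conceal two biased clones. If the blobs are as large as viable grains, use manual scores.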